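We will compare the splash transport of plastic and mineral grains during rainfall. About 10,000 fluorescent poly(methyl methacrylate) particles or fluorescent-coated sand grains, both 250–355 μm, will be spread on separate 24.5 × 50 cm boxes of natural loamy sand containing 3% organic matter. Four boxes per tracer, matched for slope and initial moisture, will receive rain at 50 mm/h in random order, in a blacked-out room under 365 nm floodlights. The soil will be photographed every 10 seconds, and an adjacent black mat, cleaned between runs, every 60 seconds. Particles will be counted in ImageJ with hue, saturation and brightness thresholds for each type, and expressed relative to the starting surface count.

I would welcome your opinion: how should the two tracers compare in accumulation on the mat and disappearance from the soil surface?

I begin with the grains themselves. PMMA has a density near 1.2 g/cm³ against about 2.65 for quartz, so at equal size it has less than half the mass and roughly an eighth of the submerged weight. Drop impacts should dislodge it more readily and carry it off more easily in splash droplets, although it will still sink once wetted.

The camera, though, records exposed fluorescent spots, so I ask what it would count with no tracer present. Organic matter and lint can fluoresce at 365 nm, and splashed soil will reach the mat. To change the ranking, this material would have to supply many grain-sized spots passing one tracer's colour and brightness thresholds. Humified matter is generally dim beside fluorescent pigments, and lint is usually blue and elongated, so I expect little interference against 10,000 tracers. A tracer-free run would show that background.

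What could hide a real grain? Burial or a film of mud would remove it from the soil count without it leaving the box, and a dimmer tracer would vanish sooner. That could be a substantial share of surface loss, so disappearance cannot be equated with export. The mat gives separate evidence of transport, with much less soil to cover the grains. Normalising to the starting count handles initial differences in visibility, and I doubt that later differences would be large enough to reverse the effect of a twofold mass contrast.

I therefore expect PMMA to accumulate faster and in greater numbers on the mat, and to disappear faster from the soil surface, with changes slowing as the loose grains are depleted. The difference should be clearest on the mat. Its gains will account for only part of the surface loss for either tracer, because other grains will be buried, washed downslope or splashed in other directions.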